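A faint red halo can surround root cells that make an mCherry reporter directed to the endoplasmic reticulum. Some of the protein remains free, possibly through incomplete targeting, and enters adjacent cells. The promoter then appears active in cells that merely received its product.

A similar error affects nanovials, small open particles that trap single cells and catch the antibody they release. Antibody escaping during loading binds other vials, whose occupants are mistaken for secretors. In each case, the destination of a molecule is read as its birthplace.

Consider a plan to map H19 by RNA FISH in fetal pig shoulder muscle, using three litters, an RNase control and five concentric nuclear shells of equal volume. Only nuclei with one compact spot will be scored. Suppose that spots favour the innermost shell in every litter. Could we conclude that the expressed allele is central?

The allele is the producer here, and the shells are the compartments that might receive its product. Unlike a halo, a compact spot offers no visual warning. Nevertheless, about three quarters of single H19 spots in this tissue lie away from both loci, probably through RNA movement. Whether they shift inward or outward is unknown, so no correction is possible.

The supportable conclusion is that H19 RNA foci are central and allele position is undetermined. To say more, preserve the RNA signal with tyramide, denature, and hybridize a differently coloured DNA probe. Measure each spot's three-dimensional distance to the nearest allele, with a cutoff near 1 µm. Only a transcript that consistently passes can identify the active allele, whose shell is then assigned from its DNA signal.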